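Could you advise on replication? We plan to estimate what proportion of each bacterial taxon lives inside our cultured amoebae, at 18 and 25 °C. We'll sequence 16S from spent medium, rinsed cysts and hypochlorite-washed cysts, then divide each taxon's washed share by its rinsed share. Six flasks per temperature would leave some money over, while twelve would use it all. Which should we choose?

Before counting flasks, look at what that division assumes: whatever remains after an attack on the exterior is taken to represent the interior. If the attack also reaches inward, every replicate is biased alike, and repetition only tightens the interval around a wrong number. Shares also shift whenever other members of the mixture disappear.

Your ratio could thus make a true resident of the amoebae look like an outsider. In algal cells, an internal bacterium can account for a third of reads after rinsing and under 5% after bleaching. Damage to internal DNA is one possible reason, and an abundant extracellular stage is another. I can only suspect the same in cysts, and there is no correction factor to borrow.

Choose six, drop the ratio as a measure of the proportion inside, and spend the remainder on microscopy. Use rinsed cysts against medium to identify close associates, and report depleted ones with both percentages and their location unresolved. Then image the main candidates at each temperature by taxon-specific FISH, with an antisense control, scoring internal and wall-bound signal separately in confocal stacks of many cells.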